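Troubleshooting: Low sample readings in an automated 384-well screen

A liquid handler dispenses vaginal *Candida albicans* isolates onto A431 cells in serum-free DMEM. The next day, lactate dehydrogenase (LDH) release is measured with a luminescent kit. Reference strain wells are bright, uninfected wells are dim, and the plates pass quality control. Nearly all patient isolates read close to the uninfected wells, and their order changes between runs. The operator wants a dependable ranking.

This pattern arises when isolates stay as yeasts or short germ tubes, as most vaginal isolates do in serum-free DMEM. They cause little injury, so their order reflects noise. The reference forms hyphae regardless and carries the plate through quality control.

**Remedy:** Fill both the medium and inoculum reservoirs with serum-free, phenol red-free RPMI-1640. Start from confluent cells starved overnight in RPMI. Dispense one yeast per 100 cells, such as 100 yeasts onto 10,000 cells, and sample supernatant after 24 hours at 37°C in 5% CO₂. Normalize each plate as 100 × (isolate − uninfected)/(reference − uninfected). Readings near a fifth of the reference are normal.

**Shortcuts to avoid:** Serum brings its own LDH and produces hyphal clumps. Measuring IL-8 is unlikely to help, because it too depends on candidalysin from hyphae. Extra yeasts are an unproven fix.

**Verification:** The dose is borrowed from 96-well work, so try a partial plate first. Resume screening once uninfected cells stay healthy, isolates visibly filament, and their signals repeatedly clear background.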